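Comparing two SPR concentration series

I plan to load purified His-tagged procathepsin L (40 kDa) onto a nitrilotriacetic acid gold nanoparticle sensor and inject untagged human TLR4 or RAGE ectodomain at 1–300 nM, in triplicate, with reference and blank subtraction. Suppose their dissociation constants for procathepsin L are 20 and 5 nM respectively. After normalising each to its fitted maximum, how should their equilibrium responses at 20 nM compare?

At 20 nM, TLR4 should give about 0.50 of its fitted maximum and RAGE about 0.80, so the normalised RAGE response should be 1.6 times that of TLR4.

For one-to-one binding at equilibrium, the fraction of sites occupied is C/(C + KD). This gives 20/(20 + 20) for TLR4 and 20/(20 + 5) for RAGE. Normalising removes the effects of the ectodomains' different masses and any difference in loading. Your top concentration of 300 nM reaches about 94% and 98% occupancy respectively, so both maxima should be well defined.

Tethering procathepsin L could change this comparison if it distorted a binding site, but capture through a His tag is mild, holds the protein at one end and generally preserves its fold. Any molecules that are simply inaccessible lower the maximum response, which the normalisation cancels. The receptors have no His tags to bind the surface themselves, and reference and blank subtraction account for bulk signal and background. You can expect roughly 50% and 80% of saturation.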